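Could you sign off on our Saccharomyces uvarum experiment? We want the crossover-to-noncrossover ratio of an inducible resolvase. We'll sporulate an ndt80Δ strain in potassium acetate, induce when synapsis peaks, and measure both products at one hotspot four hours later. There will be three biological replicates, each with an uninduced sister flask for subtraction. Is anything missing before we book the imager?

I'd want to know whether the sister flasks are idle during those hours. Subtraction works when background and treatment simply add together. If both feed on the same freshly supplied intermediates, more of one means less of the other, and the difference understates what the treatment made.

In S. cerevisiae, this arrest leaves break formation running, and noncrossovers accumulate. An even-handed nuclease can then seem to make only crossovers, probably because it also cuts the precursors of those background noncrossovers. Your species may do likewise, in which case all three replicates could agree on a preference that doesn't exist.

Run an uninduced time course first. If breaks remain and noncrossovers rise, arrange to stop new breaks after junctions have formed, and induce only when products have stopped accumulating. Rec104-FRB anchor-away is the method to adapt, starting with 1 µg/mL rapamycin at 80–85% full synapsis and a wait of about an hour. You'll need to establish the interval yourselves, looking for stable junction and product levels with rapamycin alone. Then take a sample at induction, and use it as the baseline for both products in that same flask.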